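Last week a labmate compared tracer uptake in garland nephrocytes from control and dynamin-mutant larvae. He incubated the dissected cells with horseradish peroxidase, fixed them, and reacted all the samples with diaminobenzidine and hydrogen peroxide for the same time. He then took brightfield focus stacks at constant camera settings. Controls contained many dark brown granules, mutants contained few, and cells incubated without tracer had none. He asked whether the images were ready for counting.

Silver inclusions in fixed nephrocytes can remain yellowish until ultraviolet light browns them. That is why cells from silver-fed larvae should all receive about 10 seconds of mercury-lamp light through a DAPI cube before brightfield photography.

His tracer, however, was peroxidase, and the granules contain a diaminobenzidine product that is already dark. There is no silver to develop, so UV would add nothing useful. His reaction times and camera settings match, and the tracer-free cells are clear. He should count granules per cell in the existing images, using the same criteria for both genotypes.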